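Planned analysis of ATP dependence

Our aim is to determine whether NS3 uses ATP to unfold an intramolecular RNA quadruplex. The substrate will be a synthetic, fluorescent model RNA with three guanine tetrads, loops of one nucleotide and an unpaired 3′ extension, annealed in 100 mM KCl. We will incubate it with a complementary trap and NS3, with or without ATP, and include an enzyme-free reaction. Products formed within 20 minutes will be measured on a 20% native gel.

The detail that governs this analysis is the short-loop model RNA in potassium, which forms an intermolecular quadruplex as well as the intended fold. NS3 converts such a mixture into substantial duplex as the intermolecular band diminishes, but the intramolecular band does not measurably diminish. The compact fold is probably too stable for the enzyme, although it might reclose before capture or be replenished by liberated strands.

Because both forms yield one product, even strictly ATP-dependent duplex would not demonstrate intramolecular unfolding. Nor would duplex above the enzyme-free value, as NS3 dismantles more intermolecular quadruplex than the trap alone does. We will therefore proceed as follows.

First, all three conditions will be sampled at zero and at matching times up to 20 minutes, in replicate. Each gel will carry folded RNA without protein and a preformed duplex as guides. We expect the band assigned as intramolecular to migrate faster than duplex, and the one assigned as intermolecular to migrate more slowly.

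Second, we will measure all RNA signal in each lane and state every species as a fraction of that sum. Cropping away the upper bands would overstate the duplex fraction, so the full lane will be imaged.

Third, we will subtract the intramolecular fraction at each time from its starting value. This decrease is the principal endpoint. The decrease with NS3 and ATP will be compared with those for trap alone and for NS3 without ATP.

Fourth, we will set the endpoint decrease against the increase in duplex fraction since time zero. A reproducible surplus of duplex will identify a contribution from another species, and changes in the intermolecular band will be presented separately.

If the intramolecular fraction remains constant, the result will read "no detectable net intramolecular unfolding," however strong the product band. We will conclude that ATP drives unfolding of this fold only insofar as its band declines beyond both controls.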